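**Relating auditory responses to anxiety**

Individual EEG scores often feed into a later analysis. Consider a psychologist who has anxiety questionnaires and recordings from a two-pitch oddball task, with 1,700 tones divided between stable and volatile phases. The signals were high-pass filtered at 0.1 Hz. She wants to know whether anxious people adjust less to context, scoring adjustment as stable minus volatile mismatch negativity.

Noisy scores weaken correlations, and this score accumulates noise from four averages. The traditional requirement of five identical preceding tones leaves only about 55 trials in each, which is marginal under gentle filtering even when the overall mismatch is clear.

She should require two instead. In both phases, pitch changes after at least two identical tones become deviants, and third tones of runs become standards. This roughly halves each score's error variance. Because the rule has limited testing, she should also correlate the five-tone scores with anxiety and compare estimates and confidence intervals.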